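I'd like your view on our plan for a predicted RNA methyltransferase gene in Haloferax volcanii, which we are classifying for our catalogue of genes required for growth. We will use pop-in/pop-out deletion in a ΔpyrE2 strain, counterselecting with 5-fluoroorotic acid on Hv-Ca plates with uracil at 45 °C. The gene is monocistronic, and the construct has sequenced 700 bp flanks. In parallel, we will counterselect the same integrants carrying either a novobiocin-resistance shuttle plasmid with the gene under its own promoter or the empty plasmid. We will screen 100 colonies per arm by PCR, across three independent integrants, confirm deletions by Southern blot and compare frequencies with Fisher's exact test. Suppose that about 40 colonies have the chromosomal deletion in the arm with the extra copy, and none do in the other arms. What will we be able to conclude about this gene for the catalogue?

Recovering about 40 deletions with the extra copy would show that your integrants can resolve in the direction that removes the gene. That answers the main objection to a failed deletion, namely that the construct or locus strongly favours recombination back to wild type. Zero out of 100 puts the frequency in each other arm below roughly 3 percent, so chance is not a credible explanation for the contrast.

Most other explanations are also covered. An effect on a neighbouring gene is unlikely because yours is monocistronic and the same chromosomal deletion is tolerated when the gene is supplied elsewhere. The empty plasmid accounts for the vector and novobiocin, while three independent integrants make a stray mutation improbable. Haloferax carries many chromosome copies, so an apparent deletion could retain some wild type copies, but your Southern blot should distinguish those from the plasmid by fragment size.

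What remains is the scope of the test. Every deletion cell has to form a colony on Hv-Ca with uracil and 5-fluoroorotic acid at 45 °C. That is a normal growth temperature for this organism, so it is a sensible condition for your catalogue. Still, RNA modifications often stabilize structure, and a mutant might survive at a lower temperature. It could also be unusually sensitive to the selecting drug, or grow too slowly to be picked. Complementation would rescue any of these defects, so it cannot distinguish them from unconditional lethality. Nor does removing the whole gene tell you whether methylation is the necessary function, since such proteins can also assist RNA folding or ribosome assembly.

Temperature and the role of methylation can be handled in the wording of the entry, but could a null that grows well on ordinary Hv-Ca give these same counts? It could. A new deletion has to replace every wild type chromosome copy, compete with its siblings and survive counterselection. The plasmid might help at any of those stages without being needed for growth afterwards, so listing the gene now would risk a false entry.

The complemented deletion strain lets you ask directly. Grow it without novobiocin, plate on Hv-Ca with uracil at 45 °C without 5-fluoroorotic acid, and screen for colonies that have lost the plasmid. Treat the parent carrying the same plasmid identically to show how readily it is lost, and confirm by Southern blot that any cured mutant has no intact copy.

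Healthy, readily obtained nulls would make the gene dispensable, whereas plasmid loss only from the parent would support a requirement. Until then, you can conclude only that the deletion was recovered with a second copy present, which is consistent with essentiality.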